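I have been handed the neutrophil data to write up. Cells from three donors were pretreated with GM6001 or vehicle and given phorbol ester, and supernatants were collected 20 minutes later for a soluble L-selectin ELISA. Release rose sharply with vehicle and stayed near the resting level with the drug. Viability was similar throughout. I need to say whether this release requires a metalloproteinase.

Do I need a knockdown first? I would if a receptor had accumulated over days in unstimulated cultures despite the drug, because GM6001 can largely spare such shedding even when it depends on ADAM17. But this is a 20-minute response to phorbol ester, a setting where these inhibitors are useful, and the drug blocked it. The usual reading holds. I will subtract resting release, calculate 1 − (drug ÷ vehicle) for each donor, and report that the stimulated release requires metalloproteinase activity.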